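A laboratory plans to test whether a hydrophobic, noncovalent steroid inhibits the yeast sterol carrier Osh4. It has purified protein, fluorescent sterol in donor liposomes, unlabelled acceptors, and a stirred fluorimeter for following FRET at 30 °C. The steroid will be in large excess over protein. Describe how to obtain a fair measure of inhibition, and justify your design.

Model answer: The inhibitor can dissolve in the very material on which the protein acts. Such a compound may saturate its target in buffer, yet disperse when that material arrives, letting activity return. If Osh4 met the steroid first, a passing blockade could thus be scored as a lasting one.

Aster domains, which also carry sterol, behave this way, probably because steroid enters the membranes. Preincubation gives a dose-dependent lag before rapid transfer, so initial rates overestimate inhibition. Treating the liposomes first nearly eliminates the lag, and inhibition is incomplete either way.

For Osh4 this is only a suspicion, so compare both orders at matched final concentrations. In one, incubate steroid with liposomes for two minutes and add protein last. In the other, preincubate steroid with protein. Follow several doses for at least ten minutes. If only the second order lags, measure rates with the first.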